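Incomplete conversion of human stem cells into blood vessel progenitors looks like a shortage of growth factor. Yet extra FGF2 does not close the gap between cells previously kept in mTeSR1 medium and better-converting cells kept in E8. The cause is unknown.

Earlier growth also matters, inexplicably so far, in probiotic safety tests. An E. coli strain can be killed by serum if raised in rich broth, yet multiply there if raised in minimal medium. Both assays inherit something from the preparation.

**Exercise**

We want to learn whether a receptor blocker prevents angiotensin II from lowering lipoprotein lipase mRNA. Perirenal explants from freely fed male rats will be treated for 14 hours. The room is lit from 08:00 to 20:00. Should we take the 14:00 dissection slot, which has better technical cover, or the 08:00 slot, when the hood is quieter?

**Solution**

The options give cells different pasts, which identical treatment may not erase. The rat's day is the equivalent of the earlier medium. Unresponsive fat would leave nothing to block, so a good drug could be discarded.

Choose 14:00. Although evidence is limited, suppression occurs in fat collected 6 or 12 hours after lights-on, and is undetectable at lights-on or mid-dark despite free feeding. Abundance of the signal relay phospholipase C β4 probably explains this. Leave chow available until euthanasia. Divide each rat's fat among vehicle, 1 µM hormone, blocker and both together, and confirm suppression by hormone alone before judging the blocker.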